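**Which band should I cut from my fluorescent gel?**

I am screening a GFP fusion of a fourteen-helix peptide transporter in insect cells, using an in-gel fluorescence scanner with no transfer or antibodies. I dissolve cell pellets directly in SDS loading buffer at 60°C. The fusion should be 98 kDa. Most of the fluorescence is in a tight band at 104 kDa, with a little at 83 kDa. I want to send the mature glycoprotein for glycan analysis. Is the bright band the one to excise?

Don't cut yet. Whatever the detector, warming a multipass protein in SDS can put most of it into a discrete aggregate roughly 25% above the monomer. Atypical SDS binding can meanwhile place the glycosylated monomer below prediction, and folded GFP also runs fast. Finding glycans would not settle it, because aggregates carry them too.

The key test is to scan your current preparation beside a cold extract of the same cells. Freeze-thaw with protease inhibitors and sediment the membranes (100,000 g, 30 minutes, 4°C). Solubilize overnight at 4°C in buffered saline with inhibitors and 1% dodecyl maltoside. Recentrifuge, then give the supernatant a night in reducing SDS buffer at room temperature.

If signal moves from 104 to 83 kDa with gentle handling, the bright band was probably aggregate. Check that it builds up over 0 to 2.5 hours at 37°C. Heat can also dim GFP, so compare proportions within lanes. An unchanged upper band may be a real modified form.

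Next, run Endo H, PNGase F and mock digests on mild extract denatured at 37°C. Excise your candidate from an undigested, unheated lane and request peptide coverage of both ends.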